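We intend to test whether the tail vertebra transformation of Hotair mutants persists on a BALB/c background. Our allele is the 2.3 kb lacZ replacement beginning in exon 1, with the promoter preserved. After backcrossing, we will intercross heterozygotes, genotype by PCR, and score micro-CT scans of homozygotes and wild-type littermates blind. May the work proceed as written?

Review: Swapping most of a gene for a marker raises the question of whether the marker still works, since sequences that support expression may leave with the rest. This very allele fails to report Hotair, possibly for that reason, although one starting in exon 2 succeeds. Anyone using it to locate expression would be misled.

That error requires some conclusion to rest on staining, and none of yours does. PCR assigns the groups, and bone shape supplies the outcome. The gene is deleted whether or not lacZ is expressed. An allele can be a poor reporter and a sound knockout, and for your question the fuller deletion is the surer null. Go ahead with the crosses and scans as proposed.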